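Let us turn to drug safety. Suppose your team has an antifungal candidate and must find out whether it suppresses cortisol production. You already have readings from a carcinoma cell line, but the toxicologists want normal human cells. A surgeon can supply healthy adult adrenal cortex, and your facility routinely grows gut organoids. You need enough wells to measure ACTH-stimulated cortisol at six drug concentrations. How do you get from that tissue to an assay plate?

Cortisol readings from adult adrenal organoids come from cells that have assembled themselves and have little capacity to divide. A gut stem cell can build an organoid alone inside Matrigel. Adrenal cells need to meet, and a gel probably obstructs them. Borrow the facility's domes and you can expect adherent growth, then the loss of most cells at passaging.

So let them float. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, and wash twice with PBS. Seed about 30,000 dissociated cells per well, without matrix, in adrenal organoid medium containing WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10. Feed every three days, keeping the aggregates.

Now work backwards from your dose series. Expansion drops sharply after passage three, so start enough wells to run the assay by then. Divide cells recovered by cells seeded to guide each split, and confirm that ACTH raises cortisol before adding any drug.

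The evidence for this is still narrow. If your assay requires a matrix, try it on spare cells and compare recovery after passaging.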